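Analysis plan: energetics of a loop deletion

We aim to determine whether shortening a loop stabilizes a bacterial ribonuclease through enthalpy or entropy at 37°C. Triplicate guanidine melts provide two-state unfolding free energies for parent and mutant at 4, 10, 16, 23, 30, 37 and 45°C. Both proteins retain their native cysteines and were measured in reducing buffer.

The natural first move is to fit all seven temperatures and subtract the resulting parameters. However, apparent ΔG can stop declining in the cold. Such points pull ΔCp down, and unequal bias between constructs could masquerade as an enthalpy–entropy tradeoff. This plateau is established in wild-type E. coli RNase H, even with reductant, but its generality is unknown. We will therefore test each construct separately.

1. We will withhold 4 and 10°C and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are in kelvin, and ΔHs is the enthalpy at the stability maximum, Ts.

2. Withheld points that match the extrapolation will be restored. Any cold range departing systematically beyond replicate and prediction uncertainty will be excluded and reported.

3. We will raise the cutoff stepwise to check that ΔCp settles.

4. Only then will we calculate ΔH = ΔHs + ΔCp(T − Ts) and ΔS = ΔCp ln(T/Ts) at 310.15 K.

Intervals will come from resampling replicates within temperatures. Because resampling misses model bias, we will also show residuals and whether the conclusion changes with the cutoff.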